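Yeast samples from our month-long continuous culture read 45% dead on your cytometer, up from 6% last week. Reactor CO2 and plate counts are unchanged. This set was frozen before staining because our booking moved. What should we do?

The freezing is almost certainly responsible, so I would leave the reactor running and repeat the measurement on a fresh sample. Freezing and thawing damages yeast membranes, letting dyes such as propidium iodide into cells that were alive when you sampled. A real rise to 45% dead should have cut your plate counts by about 40%, and would probably have shown in the CO2 too.

To confirm it, split one fresh sample three ways. Keep one part unfrozen, freeze and thaw another exactly as before, and kill the third at 70 °C for about 10 minutes as a positive control. Stain all three with last week's protocol and run them on the same settings, along with unstained cells. If the fresh portion is near 6% and the frozen one is high, you have your answer.

If the fresh portion also reads high, check the dye concentration, staining time, detector settings and gates against last week's. A mix of equal parts fresh and killed cells should give two clear populations, with just over half dead. Gate on single cells too, since older continuous cultures can clump and one dead cell makes a whole clump score as dead. Should the number stay high, compare it with methylene blue under the microscope and plate a known number of cells before changing anything in the reactor.

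Mark the frozen set as invalid for viability and use the plate counts for that time point. Freezing damage is too variable to correct for, and restaining won't recover the original value.

If a booking moves again, a few hours at 4 °C is usually fine, but test an overnight hold against a fresh sample before relying on it. For longer delays, do a microscope count that day, or use a fixable viability dye, then wash and fix the cells so they can wait for the next slot. Ordinary propidium iodide staining won't work for viability on fixed cells.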